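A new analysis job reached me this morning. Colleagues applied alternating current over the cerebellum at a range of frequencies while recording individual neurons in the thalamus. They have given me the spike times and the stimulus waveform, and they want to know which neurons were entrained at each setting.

These spikes arise downstream of folded cortex, where differently oriented Purkinje cells are probably excited on opposite half-cycles. A thalamic neuron can therefore fire at two phases 180° apart, especially at the most effective frequencies. Those phases cancel in the ordinary phase-locking value, |mean(exp(iθ))|, so I could mistake a tightly locked neuron for an unresponsive one. At every frequency I will plot the spike phases θ and also compute |mean(exp(2iθ))|, which aligns opposite peaks. I will judge entrainment from the larger score, conservatively requiring it to exceed 4.2/√N for N spikes.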